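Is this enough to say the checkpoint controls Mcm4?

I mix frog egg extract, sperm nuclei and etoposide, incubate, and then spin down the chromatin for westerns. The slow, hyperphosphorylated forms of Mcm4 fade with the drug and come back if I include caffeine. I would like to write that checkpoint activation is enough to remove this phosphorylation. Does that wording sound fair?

Best answer: Not yet. Repeat it, giving the sperm a head start of about 30 minutes. Etoposide present during decondensation locks topoisomerase II onto chromatin, leaving undersized nuclei with less Cdc7, which caffeine cannot fix. Ordinarily there is enough Cdc7 to outrun checkpoint-driven dephosphorylation, so your faded bands probably need the side effect and the checkpoint together. Caffeine would rescue them by removing just one of the two.

Labs report mixed results here, so run early and late additions side by side. Compare nuclear size, Cdc7 and Mcm4, and confirm that late dosing still triggers the checkpoint.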